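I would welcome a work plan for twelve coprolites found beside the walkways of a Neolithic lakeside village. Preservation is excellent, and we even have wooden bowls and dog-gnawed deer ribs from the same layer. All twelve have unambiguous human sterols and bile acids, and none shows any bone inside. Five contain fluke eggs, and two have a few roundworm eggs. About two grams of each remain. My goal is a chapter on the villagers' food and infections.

Those gnawed ribs put dogs in the very place where your coprolites were dropped. Human-looking lipids cannot exclude them, and neither can a lack of bone, so establish the producer of all twelve by DNA.

Send 0.25 g from each core to an ancient DNA laboratory for roughly 2–4 million shotgun reads. Include extraction blanks, adjacent sediment and reference coprolites of secure origin. Keep unique reads of 24 bases or longer and assign them by lowest common ancestor, using a broad database with dogs, humans and livestock. Record both host counts and divide dog reads by dog plus human reads. Your controls must guide interpretation, as there is no established cutoff. Look for short, terminally damaged fragments, and weigh contamination or eaten dog meat.

Build the chapter on pieces whose authenticated DNA and lipids both indicate people. List those dominated by dog DNA separately as conflicting and possibly canine, and mark failures as unconfirmed. Keep your egg identifications regardless, because sequencing this shallow can easily miss parasites.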